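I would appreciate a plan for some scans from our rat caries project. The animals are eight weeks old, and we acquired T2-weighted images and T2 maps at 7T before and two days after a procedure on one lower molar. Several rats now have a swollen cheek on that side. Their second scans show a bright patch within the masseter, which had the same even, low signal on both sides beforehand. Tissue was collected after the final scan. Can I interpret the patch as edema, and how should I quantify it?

Some healthy tissue is already bright on T2-weighted images, so brightness indicates disease only when it departs from that tissue's normal appearance. This causes trouble in young rat molars, where sound pulp horns are routinely bright and resemble horns beneath moderate caries. Your patch lies in muscle that was evenly dark before the procedure. There is no normal bright feature to mistake for disease, so you can read the new signal as edema and measure it in the usual way.

1. Confirm that the two sessions used the same sequence settings and comparable coil placement. Align each animal's later scan with its baseline.

2. Follow the patch through adjacent slices and outline it on each, leaving out fat, vessels and bone. Use one outlining rule for all animals.

3. Copy the outline onto the baseline images, and place a matching region in the opposite masseter. Check on the T2 maps that this opposite muscle stayed stable.

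4. Divide the mean intensity in the patch by the mean intensity in the opposite region. Repeat at baseline, where the ratio should be close to one.

5. Calculate the change in T2 as the later value minus the baseline value in the same region. Longer T2 supports increased tissue water and is less sensitive to coil position than raw intensity.

6. Calculate the affected volume by summing the outlined areas and multiplying by the distance between slice centers.

7. Summarize the paired changes with one value per rat for each measure. Have a second reader outline a subset of coded scans to check agreement.

8. Examine matching sections for separated muscle fibers, inflammatory cells and fiber damage. MRI alone will not tell you why the fluid accumulated.

A new bright patch with prolonged T2 on the swollen side can be reported as masseter edema.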